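Abundance is a balance between gain and loss, so scarcity need not mean that little is happening. The bacterial protein ParB, for example, boards DNA by closing around it. Chemically trapping its closed form in cells yields almost nothing, even with ample ParB on the chromosome, probably because reopening outruns closure.

Similarly, a metabolite that reproduces a drug's effect may become scarcer inside treated cells, possibly because they release it. Researchers who test only the compounds that rise will pass it over. Both signals omit whatever has already moved on.

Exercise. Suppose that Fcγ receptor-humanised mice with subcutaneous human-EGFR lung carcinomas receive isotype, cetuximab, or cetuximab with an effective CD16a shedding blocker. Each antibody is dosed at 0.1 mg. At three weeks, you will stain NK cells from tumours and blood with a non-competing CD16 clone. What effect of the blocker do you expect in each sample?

Solution. The treatment closes one outlet, but the measurement reflects all inlets and outlets together. A rise is assured only if the others hold steady. Surface CD16a matches the closed clamp or cellular metabolite, while internalisation could act like reopening or release. Synthesis may change too.

This reasoning warns of a reversal, but only experience can locate it. In this model, tumour NK cells, and macrophages too, can show lower CD16a with the combination, probably because these other processes intervene. Calling the blocker inactive would be wrong.

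In blood NK cells, expect cetuximab to lower CD16a and the blocker to prevent that loss. Make this the primary readout, using 7–10 mice per group. Calculate the CD16a-positive percentage of live CD45⁺CD3⁻NK1.1⁺ singlets, and require both a fall from isotype to cetuximab and a higher value with the combination.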